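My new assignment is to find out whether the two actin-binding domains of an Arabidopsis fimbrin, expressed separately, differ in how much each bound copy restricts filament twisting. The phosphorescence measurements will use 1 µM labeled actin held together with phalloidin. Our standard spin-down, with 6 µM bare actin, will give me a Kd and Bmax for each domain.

I will be dividing a signal by the number of bound copies, so the denominator deserves as much care as the signal. Can I get it from the standard spin-down? Not safely. One short piece of human cardiac myosin-binding protein C reaches only about half its predicted occupancy on dilute, labeled, stabilized filaments, while a longer piece behaves as predicted over its working range. That is unexplained, and I don't know whether a plant protein does likewise. If just one of my domains did, two equally effective domains would seem to differ twofold.

So both need their own spin-downs with the phosphorescence actin, at 1 µM and in that assay's buffer and temperature. Using 200 µl should leave enough pellet to quantify. I will cover every concentration in the titration and work out moles of domain bound per mole of actin.

Laying the predicted curves over those points will show whether the standard constants hold for either domain. For the comparison itself, I will plot restriction of twisting against the occupancy I measure.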